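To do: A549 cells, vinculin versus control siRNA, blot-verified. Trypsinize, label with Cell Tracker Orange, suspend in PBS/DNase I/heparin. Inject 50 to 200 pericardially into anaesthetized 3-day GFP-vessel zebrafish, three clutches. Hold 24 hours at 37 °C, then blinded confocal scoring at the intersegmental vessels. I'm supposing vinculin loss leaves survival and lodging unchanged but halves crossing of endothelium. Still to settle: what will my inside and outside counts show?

An outside cell counts as evidence of crossing only if it was first inside a vessel. Pericardial injection will leave some cells in the cavity and along the needle track, which could be mistaken for escape if scoring were done there. The intersegmental vessels, however, lie hundreds of micrometres to millimetres away, and cells reach them by entering the circulation and lodging in their narrow lumens. To conceal a twofold difference, passive displacement would have to supply a large share of the outside cells at that distant site. That is unlikely in intact larvae.

Holding at 37 °C is stressful for zebrafish and could affect circulation or vessel integrity. For only 24 hours, though, it is more likely to cost some larvae in both groups than to let whole tumour cells pass freely through vessels in those with normal blood flow. It also suits the human cells whose movement is being measured.

The counts should therefore show about half as many vinculin-depleted cells outside the vessels, correspondingly more still inside, and similar totals for a similar delivered dose. As an illustration, if 100 lodged control cells divide into 40 outside and 60 inside, knockdown cells should divide into roughly 20 outside and 80 inside. The inside count rises by the number that failed to cross, so it need not double. Because delivery varies, the clearest comparison is the outside fraction of all cells scored at the intersegmental vessels in each larva, which should roughly halve.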